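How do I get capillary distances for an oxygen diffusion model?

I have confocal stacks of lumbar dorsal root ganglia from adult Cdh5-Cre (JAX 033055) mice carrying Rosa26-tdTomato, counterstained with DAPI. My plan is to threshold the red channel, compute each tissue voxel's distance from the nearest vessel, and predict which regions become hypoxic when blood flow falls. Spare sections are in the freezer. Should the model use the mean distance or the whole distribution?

A cell turns red in these mice if it, or any ancestor, excised the stop cassette. With this driver, that includes nearly all dorsal root and nodose ganglion neurons, probably because the Cdh5 promoter is briefly active in their embryonic lineage. Sympathetic stellate neurons are spared. Your threshold would therefore turn oxygen-consuming neurons into oxygen sources, shortening the distances and hiding hypoxia.

Use the whole distribution, but rebuild the vessel mask first.

1. Stain spare sections from several untreated adults for CD31 and NeuN, setting background with a reporter-negative littermate.
2. Count the fraction of NeuN-positive cells that are red. Expect large, round, bright cell bodies.
3. Segment CD31-positive tubes and compute distances from those. Simply erasing round objects from the red channel would probably leave axons posing as capillaries.

For future imaging, Tie2-Cre (JAX 008863) labels endothelium while sparing dorsal root ganglion neurons, though it also marks blood lineages. The neuronal pattern rests on limited evidence from one strain and one Rosa26 allele, so let your own count settle it for tdTomato.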